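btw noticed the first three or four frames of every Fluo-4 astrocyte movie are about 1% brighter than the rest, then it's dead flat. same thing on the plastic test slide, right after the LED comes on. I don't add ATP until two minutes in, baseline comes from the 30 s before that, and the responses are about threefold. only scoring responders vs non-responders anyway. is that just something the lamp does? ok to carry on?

Yes, carry on. LEDs commonly dim slightly as they warm up just after switching on, and seeing the same thing on the plastic slide shows that it comes from the instrument.

Those frames are long gone by the time your baseline starts at 90 seconds, and 1% wouldn't change a responder call against a threefold rise anyway. There's no need to correct or repeat anything.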